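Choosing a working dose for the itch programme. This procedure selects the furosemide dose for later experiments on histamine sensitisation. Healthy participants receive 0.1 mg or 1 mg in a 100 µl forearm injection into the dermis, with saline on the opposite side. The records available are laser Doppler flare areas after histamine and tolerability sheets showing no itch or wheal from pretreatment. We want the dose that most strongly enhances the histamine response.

1. Before ranking doses, scan each against saline without histamine, because symptom-free injections still flare. Saline covers around 3 cm², and 1 mg adds 3–4 cm², so the higher dose could win without enhancing anything.
2. Match volumes and scan times, so the areas are comparable.
3. Rank by (drug with histamine − saline with histamine) − (drug alone − saline alone), which approximately discounts that background. Values near zero support neither dose, though overlap can obscure effects.
4. Verify the background in your participants, since the evidence is thin and mixed across labs.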